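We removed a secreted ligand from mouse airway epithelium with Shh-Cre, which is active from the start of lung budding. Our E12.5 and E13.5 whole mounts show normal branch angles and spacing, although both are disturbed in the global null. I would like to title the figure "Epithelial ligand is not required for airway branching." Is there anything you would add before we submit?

Hold that title. Shh-Cre starts early but may leave enough undeleted cells to supply the ligand. Measure floxed-exon loss in sorted epithelium at those stages. Then try an independent driver such as Sox9-Cre, with Cre-only controls, scoring branches formed after its onset. Although later, it can reveal missed defects. It also reaches cartilage precursors, so exclude effects there. Results differ among labs, so check both drivers on your allele. Until near-complete loss is shown, write: "No branching defect was detected in Shh-Cre;flox/flox lungs at E12.5–E13.5; an epithelial requirement is not excluded."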